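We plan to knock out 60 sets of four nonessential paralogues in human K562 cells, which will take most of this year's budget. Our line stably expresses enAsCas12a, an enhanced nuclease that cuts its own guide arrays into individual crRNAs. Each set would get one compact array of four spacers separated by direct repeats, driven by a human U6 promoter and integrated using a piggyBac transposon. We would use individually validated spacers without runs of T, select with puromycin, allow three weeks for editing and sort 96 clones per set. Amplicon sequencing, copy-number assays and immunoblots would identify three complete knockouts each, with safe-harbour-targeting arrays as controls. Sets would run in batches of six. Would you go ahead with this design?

The first thing to examine is whether a nuclease that processes its own arrays could sabotage their delivery. That could matter if an array had to travel as an RNA genome in the presence of Cas12a. Your piggyBac construct moves as DNA, however, and cleavage of the U6 transcript is exactly what you want. In the usual layout, puromycin resistance comes from a separate transcript, so selection should be unaffected.

Could the enzyme cut the integrated array, which contains every spacer sequence? It would need a suitable PAM beside each one. From what I know of the standard direct repeat, its end does not provide a good one, even for the enhanced enzyme. Premature U6 termination is addressed by avoiding T runs, and four spacers are well within the ordinary capacity of these arrays.

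The numbers deserve more attention. K562 is known to be roughly triploid, so a set may involve about twelve alleles. If each were independently inactivated with 80% probability, about 7% of clones would be complete, or six to seven among 96 established clones. At 90%, you would expect about 27. These figures are illustrative, and in-frame repairs or poor outgrowth will make some sets fall short. However, validated spacers and three weeks of continuous editing favour you, and editing tends to be correlated within a cell, which increases the yield of complete knockouts.

Individually nonessential paralogues can also be essential together. That might cost you particular sets, but it would be a biological result, suggested by your genotyping when surviving clones always retain a functional allele. Large deletions hidden from amplicon sequencing and residual protein are covered by the copy-number assays and immunoblots. Three clones per set and safe-harbour controls give reasonable protection against clonal variation and cutting effects. Finally, batches of six would expose a general failure when only a tenth of the sets had been attempted.

I am fairly confident that this will work for most sets. Yes, I would go ahead as designed.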